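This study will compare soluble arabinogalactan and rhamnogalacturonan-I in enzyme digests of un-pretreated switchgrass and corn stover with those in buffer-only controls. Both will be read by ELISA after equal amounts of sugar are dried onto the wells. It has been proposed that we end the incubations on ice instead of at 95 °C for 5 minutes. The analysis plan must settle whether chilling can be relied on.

Adopt chilling for the digests only if it proves both necessary and harmless to the readout. In buffer-only slurries of these grasses, the heat stop substantially reduces both signals, so heated controls give a distorted baseline. Digests might respond similarly. Ice is a tentative answer for them, since the enzyme survives and could start working again as the plates dry.

We will first divide duplicate digests, holding one half at 95 °C for 5 minutes and chilling the other. After clarification, the halves will be compared at equal sugar with one antibody against each glycan.

Should heating reduce either signal, we will try 5 minutes on ice, cold clarification and freezing. To test for continued digestion, we will add enzyme to clarified control liquid immediately before coating and read it beside the same liquid without enzyme. A change in either signal will disqualify that procedure.

The reference profile of buffer-soluble glycans will come from unheated samples. For the digest comparison, digests and matched controls will share one treatment: heat if the halves agree, or cold if they differ and the enzyme addition changes nothing.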